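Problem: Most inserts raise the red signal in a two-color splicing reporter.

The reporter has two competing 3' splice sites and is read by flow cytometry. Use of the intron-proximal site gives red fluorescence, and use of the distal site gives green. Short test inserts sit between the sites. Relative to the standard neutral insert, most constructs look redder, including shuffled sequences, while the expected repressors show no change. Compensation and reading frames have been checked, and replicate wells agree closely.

Run six to nine unrelated control inserts beside the standard one, all of the same length and each in triplicate transfections. This reveals whether the standard is itself shifting splicing. Published neutral inserts may have been checked only for exonic enhancers and silencers. Intronic elements are short and numerous enough to slip through, and between competing sites they usually suppress the proximal one. Against such a standard, inert inserts look redder and real repressors look unchanged. More wells of the same standard cannot expose this.

Then rebuild the baseline.

1. Search each control and its cloning junctions for exonic enhancers, exonic silencers and conserved intronic elements, using every member of each motif family. A clean search does not replace the transfection.
2. If you have no intronic catalog, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag those conserved more often than other words of their length (chi-squared test, Bonferroni-corrected p below 0.001).
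3. Convert the calibrated signals to distal / (distal + proximal), and compare the controls with one another. Reclassify a control only if it carries a motif and moves in the predicted direction. Report that decision, and leave unexplained outliers on the plot.
4. Test each insert against the mean of the remaining controls, for example by a t test at p below 0.01. Weigh its effect against the scatter between control sequences, since agreement between wells shows only precision.
5. Repeat against the most suppressive remaining control, and mark the calls that survive.

Until then, describe inserts that equal the standard as indistinguishable from it, with activity unresolved. If the standard proves to be a suppressor, they may be suppressors too. Its bias can vary with position, flanks and cell type, so measure it in your own system. Even a robust hit does not establish a role in the native gene.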